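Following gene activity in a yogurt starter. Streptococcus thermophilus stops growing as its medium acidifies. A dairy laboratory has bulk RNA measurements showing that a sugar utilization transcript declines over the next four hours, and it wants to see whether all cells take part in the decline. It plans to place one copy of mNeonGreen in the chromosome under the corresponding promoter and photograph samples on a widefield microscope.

The reporter must fade yet remain visible. In the related S. pyogenes, the customary ssrA degradation tag, ASV, makes single-copy mNeonGreen almost invisible. LDD, often considered non-degradable, preserves visibility while allowing roughly half the signal to disappear within three hours of blocking translation. That evidence is narrow and may not transfer. Build both endings on the starter's own ssrA tag, and first compare growing cells with a promoterless control. Then block translation, holding pH steady, and measure fading hourly. Keep the mildest visible variant that fades enough within four hours.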